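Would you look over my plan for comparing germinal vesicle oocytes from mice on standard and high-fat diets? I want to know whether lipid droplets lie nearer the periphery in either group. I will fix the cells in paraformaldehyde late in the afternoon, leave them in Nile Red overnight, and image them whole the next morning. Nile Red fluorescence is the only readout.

Your timetable is fine. Overnight steps become a concern when immunostaining certain cytoplasmic lattice proteins, such as PADI6, which can show a false cortical ring in fixed whole oocytes. That work calls for a prompt one-hour primary at room temperature, checked against overnight staining within a batch because labs' results differ.

You are reading only lipid droplets, whose distribution changes little overnight. Treat both diet groups alike, protect the dye from light, and measure droplet distances from the surface using matched imaging settings. Go ahead with the overnight incubation.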